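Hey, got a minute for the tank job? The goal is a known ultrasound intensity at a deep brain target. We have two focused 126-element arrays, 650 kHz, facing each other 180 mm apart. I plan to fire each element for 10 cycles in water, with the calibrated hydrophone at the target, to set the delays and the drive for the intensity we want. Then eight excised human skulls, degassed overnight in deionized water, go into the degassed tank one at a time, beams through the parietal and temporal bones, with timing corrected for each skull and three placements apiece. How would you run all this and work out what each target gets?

The thing that jumps out is that your drive comes from water, and only the timing gets corrected for each skull. Delays make the waves arrive in step, but they can't restore what bone reflects, scatters and absorbs. At 650 kHz, you might keep roughly 15 to 50% of the pressure, depending on thickness, porosity and incidence angle. Intensity goes as pressure squared, so the target would get only about 2 to 25% of what you intended. Degassing removes losses from trapped air, but the bone losses remain, and they can differ severalfold between skulls, so one correction factor won't do.

I'd keep your water run as the reference, recording each element's arrival time and amplitude, then the full focal waveform. For every skull and placement, leave the hydrophone at the target and repeat the single-element shots, gating out echoes. The time shifts give you delays, and the amplitude ratios give you transmission along each path.

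Next, fire everything with corrected delays at the original drive, and scan around the target. Opposing arrays create a standing wave where their bursts overlap, with antinodes about 1.1 mm apart, so use a small hydrophone and steps of about 0.2 mm. Estimate pulse-average intensity for each array separately as p²/(2ρc), with p the pressure amplitude, and report peak pressure for the combined field, where that formula no longer gives true intensity.

Then scale the drive by desired pressure over measured pressure. If a quarter gets through, you need four times the voltage and sixteen times the power, so check element limits and skull heating, and avoid pushing nearly blocked elements. Remeasure to confirm.

Report each skull's values before and after scaling, with the spread over its three placements. Those hydrophone readings tell you what each target gets.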